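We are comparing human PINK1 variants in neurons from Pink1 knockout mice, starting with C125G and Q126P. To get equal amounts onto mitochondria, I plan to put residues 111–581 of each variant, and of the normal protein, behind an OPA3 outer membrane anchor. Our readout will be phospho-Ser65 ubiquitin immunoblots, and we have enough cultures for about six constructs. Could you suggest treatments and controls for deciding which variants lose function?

Put the variants in full-length PINK1 with its own targeting region. On that anchor, even the normal sequence may accumulate without detectable ubiquitin or Parkin phosphorylation, depolarized or not, leaving you nothing to compare. Activation probably requires engagement with the TOM complex, which the anchor circumvents. Although anchored fusions have been reported to recruit Parkin, that does not forecast a phosphorylation blot.

1. Use your six slots for full-length wild type, C125G, Q126P and kinase-inactive D384A, plus unmutated 111–581 behind either the HSP60 presequence or your anchor. The final pair tests targeting with the fragment held constant.
2. Preserve Ile111 and everything after it in both fusions. Your variants lie in the predicted 111–135 helix that contacts the C-terminal extension. Expect them to impair TOM association and activation in cells, a defect that purified kinase assays can miss.
3. Control expression, and compare vehicle with 10 µM CCCP, beginning at three hours and checking that the neurons tolerate it. Take OPA1 cleavage as confirmation of depolarization and resting PINK1 cleavage as evidence of import.
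4. Measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin individually. Correct each for mitochondrial loading, then set depolarized wild type to one.
5. Interpret the variants once the controls behave. Reduced accumulation with both phosphorylation signals lost points to a catalytic or helix interface fault. Normal accumulation and phospho-Ser228 with no phospho-ubiquitin points to substrate recognition. The anchored protein should be plentiful and uncleaved, with little or no phospho-ubiquitin.
6. Run blue native PAGE to distinguish interface faults from catalytic ones. Interface mutants should lose more of the roughly 700 kDa PINK1–TOM complex than D384A.

Experience with anchors is inconsistent across labs, and my expectation rests on a single anchor and cell background. Your sixth construct checks it in neurons. Should it give a band, vary its expression and follow Parkin recruitment in parallel.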